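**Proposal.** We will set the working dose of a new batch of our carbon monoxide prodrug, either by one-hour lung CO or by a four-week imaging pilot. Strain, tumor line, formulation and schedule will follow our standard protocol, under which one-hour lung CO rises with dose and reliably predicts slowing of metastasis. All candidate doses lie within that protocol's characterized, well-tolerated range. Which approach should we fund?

**Review.** Toxicity is the obvious concern, but these doses stay within the tolerated range.

I paused over selecting by a bulk measurement, since a large unaffected pool can conceal a change in a small one. The enzyme Akt, for example, alters so few of its target complexes that sampling them all reveals nothing. Endogenous CO probably does the same to some effective prodrug doses, which is why tumor response ordinarily has to guide selection.

For that to mislead, however, benefit must occur without a corresponding measurable rise. Under this protocol, lung CO tracks benefit, which is precisely the condition for using it, and the applicants are keeping the same model, compound and sampling time.

Fund the lung CO option. Sample at one hour with the usual controls and group sizes, and choose the lowest dose that reaches the level associated with a useful response.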